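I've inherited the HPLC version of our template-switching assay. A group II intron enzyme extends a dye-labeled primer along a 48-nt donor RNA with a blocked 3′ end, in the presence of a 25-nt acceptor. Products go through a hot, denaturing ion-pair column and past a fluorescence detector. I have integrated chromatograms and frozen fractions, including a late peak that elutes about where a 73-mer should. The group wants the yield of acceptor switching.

Molecules of the same length can have different origins, and this column separates mostly by length. My late peak could contain a donor copy joined to acceptor, or one joined to roughly half of another donor. The block doesn't exclude that, since this enzyme can enter blocked RNA internally or at its end. Unannealed primer may also start at a template end, making long cDNA without switching.

So I need to sequence all the longer fractions, with library preparation that doesn't depend on the acceptor. For each, I'll take c as the proportion of reads beginning with a correctly primed, full donor copy, and a as the proportion of all reads in which such a copy reaches acceptor. With fraction area I and completed, unswitched area U, my percent yield is 100 × Σ(I × a) / [U + Σ(I × c)].

That weighting hasn't been validated, so I'll also inject a reaction lacking acceptor and see whether its late signal roughly matches my inferred side products. Until then, I can only quote a ceiling.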